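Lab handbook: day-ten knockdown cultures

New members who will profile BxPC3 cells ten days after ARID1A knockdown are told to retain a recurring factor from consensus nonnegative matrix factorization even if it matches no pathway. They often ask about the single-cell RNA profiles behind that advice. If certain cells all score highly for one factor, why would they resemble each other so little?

The cause is unsettled: the cells may truly differ, or sparse detection may make a weak, uniform increase look patchy. Either way, this weakly coexpressed factor carries real signal in these cultures.

1. Retain it, because pathway filtering would lose that signal.
2. Shuffle genes independently across cells and refit 30 times, to establish what chance produces. Expect lower similarity among its top cells than for shuffled factors.
3. Seek support from clone-matched ATAC entropy, because technical factors might also pass.
4. Report its usage without a state name, because high scores do not establish shared identity.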